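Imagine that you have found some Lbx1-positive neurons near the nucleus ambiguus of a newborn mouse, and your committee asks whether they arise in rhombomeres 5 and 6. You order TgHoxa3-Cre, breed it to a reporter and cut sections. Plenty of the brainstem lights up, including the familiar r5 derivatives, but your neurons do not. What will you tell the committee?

Tell them that you have yet to test caudal r6. This transgene gives you r5 and the front of r6, and an entire population can be born just behind its reach. Your lovely r5 signal says nothing about that territory.

To answer properly, you need MafB-Cre, because it gives you r6 in full. Breed it to your reporter, and run TgHoxa3-Cre and Egr2-Cre as parallel crosses. Look at matched embryos around E11.5. Egr2-Cre shows you where r5 finishes, and you measure the other two from that line. Please do measure, since the evidence is narrow and your mice may differ.

Now ask, mouse by mouse, what fraction of your Lbx1 group is labeled. Three positive drivers mean r5. MafB-Cre plus TgHoxa3-Cre means rostral r6. MafB-Cre by itself suggests caudal r6, once you have checked that the neurons do not simply express Cre later. And if MafB-Cre is negative, with its coverage confirmed, you finally have grounds to say they came from somewhere else.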